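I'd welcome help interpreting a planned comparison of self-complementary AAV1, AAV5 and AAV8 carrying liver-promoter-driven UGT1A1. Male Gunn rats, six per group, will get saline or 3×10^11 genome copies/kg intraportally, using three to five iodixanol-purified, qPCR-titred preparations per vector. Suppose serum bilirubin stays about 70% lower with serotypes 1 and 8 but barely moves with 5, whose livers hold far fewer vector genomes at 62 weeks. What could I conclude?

The qPCR titres deserve a thought, because the hairpin in a self-complementary genome can hinder amplification and make the true dose higher than stated. All three capsids carry the same genome, though, so that bias should be largely shared. With several preparations of each, a faulty batch is also an unlikely explanation for AAV5's near failure.

You could conclude that, at this dose and by this route, AAV1 and AAV8 give substantial, durable correction in male Gunn rats and clearly outperform AAV5. Taking the 70% against age-matched saline controls accounts for natural changes in bilirubin.

The scarcity of AAV5 genomes points to poorer delivery to the liver or poorer retention there, so you needn't invoke silencing of the shared cassette. A 62-week measurement cannot separate uptake, uncoating and early loss, although bilirubin that never fell suggests that effective transduction was never established. Similar responses in six rats per group would not rank AAV1 against AAV8, and the serotype order need not carry over to human liver.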